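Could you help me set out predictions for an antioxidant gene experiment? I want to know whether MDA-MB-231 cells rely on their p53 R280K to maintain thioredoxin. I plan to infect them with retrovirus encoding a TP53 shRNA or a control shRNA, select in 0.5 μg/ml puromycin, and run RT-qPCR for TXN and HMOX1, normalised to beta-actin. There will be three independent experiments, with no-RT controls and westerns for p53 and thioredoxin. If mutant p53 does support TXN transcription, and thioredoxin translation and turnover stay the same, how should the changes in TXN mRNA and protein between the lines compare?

TXN mRNA and thioredoxin protein should both be lower in the TP53 shRNA line, and by about the same factor. At steady state, protein abundance equals the mRNA level multiplied by the translation rate per transcript and divided by the rate of protein loss. With those rates unchanged, halving the mRNA, which is about one cycle later after normalising to actin, should halve the protein. The hypothesis doesn't tell you how large the fall will be.

The protein will lag initially because existing thioredoxin must be degraded or diluted by division. Infection, selection and expansion usually take a week or more, however, so the lines should be near their new steady states by harvest.

What could upset the comparison is the hairpin silencing other transcripts. To break the proportionality, it would have to alter thioredoxin translation or turnover, which your prediction holds constant, or appreciably shift your normaliser, which you would see in the raw actin Cts at equal RNA input. An off-target effect on TXN transcription would change the size of the response, but protein would still follow mRNA. A second, non-overlapping hairpin would be useful when you come to attribute an observed fall to R280K, but this possibility doesn't alter what you should predict.

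The proportional expectation therefore holds. Write down reduced p53 on the western, reduced TXN mRNA and a similar fractional reduction in thioredoxin. For example, mRNA at 60% of control predicts protein at roughly 60%. Compare the two ratios within each of your three experiments, using blots in their linear range, and expect agreement within western precision. HMOX1 is a separate readout and need not change by the same amount or in the same direction.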